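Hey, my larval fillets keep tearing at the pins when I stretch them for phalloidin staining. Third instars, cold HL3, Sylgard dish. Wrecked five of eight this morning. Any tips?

Most likely you're stretching too far, or pinning too close to the cut edge. A fillet for phalloidin only needs to lie flat, so stop as soon as the wrinkles disappear.

Where it tears tells you what to fix. A hole that pulls out to the edge means too much tension or too little margin, a rip as the pin goes in suggests a damaged tip, and a split running from the incision points to a ragged cut.

For the next batch:

1. Use calcium-free HL3, and give the larvae a few minutes in it on ice. Cold alone may not stop them pulling against the pins. If they still twitch once opened, add 0.5 to 1 mM EGTA.
2. Swap in fresh 0.1 mm minutien pins, since blunt or hooked ones rip the cuticle. Pick an unscarred patch of Sylgard so they hold first time.
3. Pin the larva dorsal side up, just behind the mouth hooks and just ahead of the posterior spiracles. Leave a little slack, because opening the flaps adds tension.
4. Cut smoothly between the dorsal tracheal trunks with sharp spring scissors. Add short sideways cuts at both ends so the flaps fall open, and remove the guts before spreading them.
5. Place the four corner pins about half a millimeter in from the edge, with their heads leaning outward. Work in diagonal pairs and avoid re-piercing. If a flap still curls, add a pin halfway along to share the load.
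6. Fix while pinned in 4% formaldehyde in PBS for 20 minutes, then rinse before unpinning. Avoid methanol and Bouin's, which spoil phalloidin binding.

Try two or three spare larvae at noticeably lower tension first. If those tear too, pin very loosely and let the coverslip do the last of the flattening. And keep any you've already fixed from this morning, as a torn corner often leaves segments A3 to A5 fine for morphology, though I wouldn't measure fiber lengths in them.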